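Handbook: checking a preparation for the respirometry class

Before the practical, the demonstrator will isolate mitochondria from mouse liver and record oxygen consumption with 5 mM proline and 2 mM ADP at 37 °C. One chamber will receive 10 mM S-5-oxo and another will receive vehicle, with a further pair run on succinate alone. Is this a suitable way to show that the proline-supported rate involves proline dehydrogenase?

Yes. S-5-oxo misses the enzyme's contribution in mouse kidney mitochondria at these concentrations, but this preparation comes from liver, where it does inhibit respiration.

1. Prepare fresh, pH-matched solutions so that acidity cannot mimic inhibition.
2. Let the ADP-stimulated rate settle to give a reliable baseline, then inject S-5-oxo or vehicle.
3. Check that the succinate rate is spared, because a general loss of respiration would also lower the proline rate.
4. Read a selective drop on proline as support for proline dehydrogenase involvement, and run the class with S-5-oxo as planned.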